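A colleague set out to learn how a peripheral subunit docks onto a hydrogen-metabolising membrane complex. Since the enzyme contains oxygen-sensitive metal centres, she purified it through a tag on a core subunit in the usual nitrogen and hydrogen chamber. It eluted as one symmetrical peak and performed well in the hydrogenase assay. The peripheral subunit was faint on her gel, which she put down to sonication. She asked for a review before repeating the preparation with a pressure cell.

Most people would try gentler lysis and stricter oxygen exclusion next, but the atmosphere deserves testing first. Conditions that protect cofactors need not hold subunits together. E. coli formate hydrogenlyase stays highly active when purified under hydrogen yet sheds essentially all its FdhF subunit, however the cells are broken. In air it keeps some FdhF, although its [NiFe] site suffers. Hydrogen is a substrate and may loosen the contact by reducing the complex.

That explanation is unproven, and the behaviour is known for just one enzyme, so she should check her own. She should divide one cell batch and purify half in the chamber and half in air, with identical lysis and buffers. For each, she should divide the peripheral subunit's band intensity by the tagged subunit's in the gel-filtered complex, confirming identity by mass spectrometry. Her tidy peak and good activity cannot substitute for this ratio.

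If air retains more, she should scale up aerobically for the docking study and describe the contacts as those of air-exposed protein. Activity measurements should still use chamber material.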